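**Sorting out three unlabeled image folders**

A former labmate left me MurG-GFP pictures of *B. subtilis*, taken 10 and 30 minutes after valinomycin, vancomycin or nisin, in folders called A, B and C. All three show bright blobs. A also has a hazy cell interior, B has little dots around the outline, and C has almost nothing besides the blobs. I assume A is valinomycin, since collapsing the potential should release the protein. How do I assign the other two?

**Best answer:** I would swap your first assignment. A is probably nisin, B valinomycin and C vancomycin.

Release is a reasonable guess for MinD, which needs the voltage to attach. MurG seems not to. It sits in fluid membrane microdomains, and valinomycin is thought to merge some of these while sparing the rest, giving B's blobs plus dots. Lipid II binders make blobs too, so blobs identify nothing. Vancomycin removes the dots, probably by drawing lipid II away, which fits C. Nisin also disrupts the membrane and displaces MurG inward, which fits A.

To check, put all images on the same intensity scale, drop cells that look pale in phase contrast, and tally blobs, dots and haze independently. Favor the 10-minute set, since valinomycin's dots become scarcer later and B could start resembling C.

These are qualitative signatures with inferred explanations, so repeat the treatments before using the data. Treat at an OD600 near 0.3 with doses that slow growth by 50–70% without lysis, supplying 300 mM KCl for valinomycin and its control.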